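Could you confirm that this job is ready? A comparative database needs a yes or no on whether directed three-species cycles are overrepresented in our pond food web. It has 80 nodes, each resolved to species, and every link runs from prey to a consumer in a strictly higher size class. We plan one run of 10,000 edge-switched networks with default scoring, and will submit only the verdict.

Lumping species together can distort motif results, but your nodes are fully resolved. I would normally hesitate over a verdict that rests on one execution of one method, since its internal error omits what would change in another. In brain imaging, a difference between tinnitus patients and controls can vanish when a nucleus is outlined differently, for unknown reasons. In motif searches, successive networks can be so alike that significance swings between runs, and testing a subgraph's share instead of its count can reverse it.

To change your verdict, though, those effects would have to put the random values below yours. Your links always climb in size, so no path can return to its start. The cycle count is zero, and so is its share. The random mean may well vary between runs, but no network can have fewer than none.

Run it once as planned. The empirical p-value for enrichment will be 1, and your entry will be no.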